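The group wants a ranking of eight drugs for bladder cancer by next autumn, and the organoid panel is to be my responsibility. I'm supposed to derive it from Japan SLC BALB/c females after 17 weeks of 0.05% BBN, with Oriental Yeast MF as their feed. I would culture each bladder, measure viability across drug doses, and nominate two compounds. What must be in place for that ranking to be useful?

Above all, the organoids have to come from bladder cancer. Fewer than a fifth of these females will have it, and noncancerous urothelium also grows as organoids, so I could rank eight drugs on the wrong cells. Most of the mice will have invasive cancer higher up, in a ureter or renal pelvis. That is likely also what makes them lose so much weight and die early.

Could I change the feed? AIN-93G without added alanine, introduced a week before BBN, keeps upper tract cancer near zero at 17 weeks, by a mechanism still to be worked out. But slightly over half the donors would still lack bladder cancer.

For an upper tract panel, I'd stay with MF, pilot a few females here, and sample both pelves, both full ureters and the bladder at decline or week 17. Our ranking is meant for bladder cancer, however. I'll request C57BL/6J males, put one chow in the protocol, and screen only cultures whose source tissue shows carcinoma on a matching section.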